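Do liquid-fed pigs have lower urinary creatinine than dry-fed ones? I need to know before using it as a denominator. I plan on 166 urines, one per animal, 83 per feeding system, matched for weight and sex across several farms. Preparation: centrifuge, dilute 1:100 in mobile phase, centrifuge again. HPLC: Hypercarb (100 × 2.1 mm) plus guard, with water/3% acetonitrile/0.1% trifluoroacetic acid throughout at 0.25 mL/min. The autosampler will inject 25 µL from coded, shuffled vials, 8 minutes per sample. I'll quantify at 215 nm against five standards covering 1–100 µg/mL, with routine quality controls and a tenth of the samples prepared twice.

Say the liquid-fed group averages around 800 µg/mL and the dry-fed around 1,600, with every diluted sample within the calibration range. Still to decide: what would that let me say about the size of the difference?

Your group means become 8 and 16 µg/mL after dilution, comfortably within the standards, so the question is whether anything could distort that gap appreciably.

Creatinine could carry over from a concentrated sample, but it is very water-soluble and should elute readily in this acidic mobile phase. Even a generous 1% carryover from a typical sample adds only about 0.1 µg/mL, against a difference of 8. Shuffling also gives both groups similar predecessors, so carryover could only narrow the ratio slightly.

More strongly retained urine components could build up on the carbon or emerge in later runs, since there is no strong wash. However, each injection contains just 0.25 µL of urine, or under 50 µL across the study, and you have a guard column. Interference would have to average about 2 µg/mL in every injection just to pull a twofold ratio down to 1.8. Trouble on that scale should show in your chromatograms, quality controls and duplicates, and shuffling stops it favouring either group.

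For interpretation, the main risk is reading lower concentration as lower creatinine output. Matching weight and sex makes a twofold difference in muscle mass implausible, whereas greater water intake on liquid feed could readily double urine volume.

You could therefore say that liquid-fed pigs on these farms had about half the urinary creatinine concentration of dry-fed pigs, a difference of about 800 µg/mL (7 mmol/L), with a confidence interval calculated from your observed spread and allowing for farm. The likeliest explanation is more dilute urine, which is what a creatinine denominator is meant to correct. At equal raw analyte concentrations, the liquid-fed ratios would be about twice as high, and that would correctly indicate greater excretion provided daily creatinine output is similar.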